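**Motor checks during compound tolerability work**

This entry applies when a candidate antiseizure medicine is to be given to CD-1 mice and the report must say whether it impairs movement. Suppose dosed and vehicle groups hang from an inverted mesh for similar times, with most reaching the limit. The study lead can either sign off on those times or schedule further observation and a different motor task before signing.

Schedule the further work. Atp1a3 +/D801Y mice on C57BL/6NCrl are known to have unremarkable grid times despite a large deficit on a thin rod. In dosed CD-1 mice, such a miss is a risk to check.

1. **Film the mesh test and score movement, hind paw hooking and tail wrapping.** Those mutants move less and sometimes use such holds, which probably helps them hang on.
2. **Put the same animals on a rod, with balanced order and rest.** This keeps individual differences and fatigue from confusing the comparison.
3. **Span two posts with a 36-inch metal rod, 3 mm across, 24 inches above padding.** Copy everything, because the task changes support, height and movement demands at once.
4. **Record fall time, hindlimb lifting and travel over three trials of at most 60 seconds.** Credit reaching a post as success, or escapes will resemble short hangs.
5. **Report earlier rod falls as motor impairment.** They don't by themselves prove weakness, so follow up with a grip meter, and run the mesh test for several minutes to check the limit.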